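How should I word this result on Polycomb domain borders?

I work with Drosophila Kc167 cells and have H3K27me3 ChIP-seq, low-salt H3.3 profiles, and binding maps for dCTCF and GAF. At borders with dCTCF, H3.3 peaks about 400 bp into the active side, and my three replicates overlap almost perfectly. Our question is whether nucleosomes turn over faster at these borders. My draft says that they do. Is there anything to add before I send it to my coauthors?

Get the direction of turnover from metabolic labeling of new histones, such as CATCH-IT, in your own cell type. At dCTCF borders, that signal tends to drop below neighboring chromatin right under the H3.3 peak, so your sentence may be backwards. Matching replicates show only that the enrichment is reproducible.

The feature is narrow, so align carefully. Using input-normalized H3K27me3 in 200 bp bins, compute T = (L − R)/√min(L, R), where L and R are the left and right means, floored above zero. Find candidates with 4 kb flanks and a threshold from resampled bins, then pick the bin maximizing |T(4 kb) × T(600 bp)|.

Point all active sides the same way, and sort borders by proteins bound within 1 kb. Overlay H3.3, labeling and nucleosome density, checking whether depletion explains any dip. GAF sites should rise in both assays, and non-border dCTCF sites should show no conflict.

Without labeling, write: "H3.3 is enriched at dCTCF borders. Existing labeling data, limited to averages from one cell line, point to locally lower turnover there."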